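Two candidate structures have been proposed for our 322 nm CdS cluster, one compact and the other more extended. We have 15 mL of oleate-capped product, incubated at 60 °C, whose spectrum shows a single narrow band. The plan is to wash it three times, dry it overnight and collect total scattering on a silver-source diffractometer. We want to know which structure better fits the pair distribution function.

Write the measured function approximately as G(r) = aG₃₂₂(r) + bG₃₁₁(r) + cGdots(r), where the coefficients are scattering weights. Fitting one structure assumes that b and c are negligible.

Washing oleate clusters can create quantum dots, raising c by an unknown amount. Dots supply long distances, which could falsely favor your extended candidate. To minimize c, resynthesize from cadmium phenylacetate, adjusting the conditions, ending heating before dots form and incubating until the band stops growing. Then wash sparingly.

Next, b can rise with alcohol exposure or cooling. Even powder can become the 311 nm isomer at 15 °C, reverting at 50 °C. Hence you should try an aprotic antisolvent, vacuum-dry rapidly and time the conversion. Hold drying, storage and scan temperatures where the sample lasts through collection.

Phenylacetate's record is qualitative and uneven across labs, so test both assumptions. Follow absorption through each wash, drying and scattering. A shift toward 311 nm reveals b. New longer-wavelength absorption, or sharp correlations beyond 10–20 Å, points to c. Compare your candidates once these signs are absent.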